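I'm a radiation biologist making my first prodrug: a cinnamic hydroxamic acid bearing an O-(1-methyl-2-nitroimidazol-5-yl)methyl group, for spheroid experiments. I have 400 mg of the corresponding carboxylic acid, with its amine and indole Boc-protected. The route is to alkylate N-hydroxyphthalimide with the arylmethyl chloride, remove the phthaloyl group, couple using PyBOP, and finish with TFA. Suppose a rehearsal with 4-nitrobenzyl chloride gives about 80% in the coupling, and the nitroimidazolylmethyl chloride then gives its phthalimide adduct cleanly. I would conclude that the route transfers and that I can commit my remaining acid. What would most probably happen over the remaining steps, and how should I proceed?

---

With two Boc groups, the acid probably has a molecular weight near 530, so 400 mg is about 0.75 mmol. Coupling needs at least 130 mg of the free alkoxyamine, and neither result shows that I can obtain it. The clean phthalimide adduct establishes only that the chloride is a good electrophile.

Removing the phthaloyl group usually means hydrazine, and here the rehearsal stops being representative. A nitrobenzyl ring is fairly inert under those conditions. In an N-alkyl 2-nitroimidazole, the nitro group sits on an electron-poor carbon between two nitrogens and can be displaced by strong nucleophiles. It is also easier to reduce, and reduction triggers the very fragmentation the prodrug is designed for. Attack on the imide should be fast, but releasing the alkoxyamine takes a second, slower step, during which any excess hydrazine has access to the ring.

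Whatever survives must then be isolated. With a mass of 172, five carbons and seven nitrogen or oxygen atoms, it should be much more water-soluble than the nitrobenzyl analogue, so the same washes could discard much of it. If deprotection and recovery each gave 40%, I would have only 16% of the intended reagent, and the PyBOP-activated acid would mostly go to waste.

The coupling itself worries me less, provided real alkoxyamine is present. TFA should also be tolerated, since the electron-poor ring disfavors cleavage to a cation.

My expectation is therefore that the route is most likely to stall at phthaloyl removal, giving little usable alkoxyamine. I hold that with moderate confidence, but the step is avoidable and the acid is scarce.

I would not commit the stock to this route. I would convert about 30 mg to the Boc-protected hydroxamic acid, O-alkylate it with the nitroimidazolylmethyl chloride, and finish with TFA. I would limit chloride and base to about one equivalent to restrain double alkylation, and scale up only after NMR and mass spectrometry confirm the final O-linked product.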